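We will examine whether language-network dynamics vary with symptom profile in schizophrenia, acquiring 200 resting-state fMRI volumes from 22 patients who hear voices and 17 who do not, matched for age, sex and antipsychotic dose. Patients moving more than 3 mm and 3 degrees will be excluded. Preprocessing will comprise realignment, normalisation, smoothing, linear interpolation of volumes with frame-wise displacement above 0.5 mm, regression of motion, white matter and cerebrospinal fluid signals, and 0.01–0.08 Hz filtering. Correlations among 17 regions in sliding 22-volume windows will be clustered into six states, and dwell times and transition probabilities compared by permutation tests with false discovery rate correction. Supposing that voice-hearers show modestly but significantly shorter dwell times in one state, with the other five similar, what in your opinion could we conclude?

Let's start with what separates our groups besides voices. We have matched age, sex and dose, and everyone shares a diagnosis, but we haven't matched movement. Five interpolated volumes would fill nearly a quarter of a window and could change its state assignment. That error cancels only if both groups move similarly, which a 3 mm cutoff doesn't guarantee.

How much would it take? Voice-hearers would need systematically more movement, with enough surviving interpolation and nuisance regression to interrupt one state repeatedly. That is possible for a modest effect, but we have less reason to expect an imbalance between similarly medicated patients than between patients and healthy controls. General fragmentation by motion would also tend to shorten several states. Motion is therefore the less likely explanation, and we can check it by comparing frame-wise displacement and interpolated fractions, and seeing whether exits from that state coincide with repaired volumes.

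We should also ask what else comes with hearing voices. These patients may have more severe positive symptoms overall, or may hallucinate during the scan. Either could contribute to a modest difference. The association with symptom profile would remain, but we would need symptom ratings and a post-scan report to attribute it more narrowly.

So we can conclude that, in this sample, voice-hearers remain in one language-network connectivity pattern for somewhat shorter periods. That supports a link between network dynamics and symptom profile. It doesn't establish a cause or a stable trait, and with 39 patients, we haven't shown that the other five states are equivalent.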